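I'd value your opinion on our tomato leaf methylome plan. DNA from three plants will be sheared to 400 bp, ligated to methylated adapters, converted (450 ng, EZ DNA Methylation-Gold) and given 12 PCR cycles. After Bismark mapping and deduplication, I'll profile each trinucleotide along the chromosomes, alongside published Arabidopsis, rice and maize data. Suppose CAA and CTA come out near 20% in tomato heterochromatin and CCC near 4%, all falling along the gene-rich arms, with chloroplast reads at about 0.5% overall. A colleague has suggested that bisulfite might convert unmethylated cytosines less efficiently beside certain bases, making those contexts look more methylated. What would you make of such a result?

Your readout counts any cytosine that survives bisulfite, so your colleague's mechanism could in principle mimic methylation. However, the unmethylated chloroplast DNA contains the same triplets and shared the same tube. CAA and CTA make up roughly a fifth of its cytosines, so even if every failure fell there, 0.5% overall would mean only about 2.5% in those contexts. You need to explain a 16-point gap. A neighbouring-base effect would also persist along the arms, where your signal falls.

Could heterochromatic repeats resist denaturation or reanneal, escaping conversion in a way that chloroplast DNA misses? Some might, but 450 ng of sheared DNA with heat denaturation is a comfortable condition for this kit. Such failure would also spare neighbouring cytosines together and favour GC-rich sequence, whereas CCC in the same regions reads only 4%.

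I would read your result as real preferential methylation of CAA and CTA in heterochromatin, about fivefold over CCC. It fits a CMT2-like chromomethylase preference, although the profile alone doesn't identify the enzyme. Tabulating your existing chloroplast calls by trinucleotide should answer your colleague, and the plan can stand.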